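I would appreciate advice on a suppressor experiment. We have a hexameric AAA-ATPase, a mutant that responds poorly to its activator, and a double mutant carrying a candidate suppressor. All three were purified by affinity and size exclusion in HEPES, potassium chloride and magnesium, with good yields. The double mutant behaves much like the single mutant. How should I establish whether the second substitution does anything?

Most people would first preincubate the existing proteins with ATP and repeat the assay. That can leave the answer unchanged, because the nucleotide present during purification can have effects that outlast a short incubation. Suppression could remain hidden, and good yields do not exclude this.

1. Grow fresh cells for all three proteins and split each harvest before lysis. Carry one portion through with 1 mM ADP in every buffer, including size exclusion, and the other through identical buffers lacking ADP. This is the essential step.
2. Determine concentrations and yields with a dye assay, since ADP distorts ultraviolet readings.
3. Divide the buffer ADP concentration by the dilution factor, and bring all assays to that level.
4. Report basal rate, activator-saturated rate and their ratio. Follow binding and release with ATP matched between sample and running buffer.
5. Compare the three proteins within each condition, using independent preparations.

If suppression appears in only one condition, report that dependence. Such behaviour is documented for just one enzyme, so treat your first round as a pilot.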